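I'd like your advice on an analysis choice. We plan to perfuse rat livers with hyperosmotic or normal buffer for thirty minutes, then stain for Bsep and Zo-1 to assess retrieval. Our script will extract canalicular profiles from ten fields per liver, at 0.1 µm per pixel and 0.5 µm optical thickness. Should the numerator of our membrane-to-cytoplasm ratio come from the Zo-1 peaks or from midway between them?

Ask at which position you know that there is membrane in the plane. Intensity reports a surface's protein content only if the surface is there to be imaged, and a thin section through a hollow object can't guarantee that.

Midway between the peaks, you may be looking at microvilli or at bile space, so low signal is ambiguous. This is probably why central ratios distinguish groups less sharply, and it could make your osmotic response seem weaker than it is.

Take the peaks, and drop the center altogether. Have the script require Zo-1 heights within 15% of each other, since unequal peaks suggest tilt. For the numerator, sum Bsep in a 0.5 µm window on each peak. For the denominator, sum the next 0.5 µm outward and a 1 µm window deeper in each cell. Retrieval lowers this ratio, and you should test it with livers as replicates.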